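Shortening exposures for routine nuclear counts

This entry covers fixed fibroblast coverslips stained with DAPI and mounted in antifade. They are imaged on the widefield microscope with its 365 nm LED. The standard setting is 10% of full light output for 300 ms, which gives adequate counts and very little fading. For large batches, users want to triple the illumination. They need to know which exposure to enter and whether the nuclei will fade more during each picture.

Triple the illumination and expose for 100 ms. Expect about the same counts and about the same fading per picture.

Separate power exponents need attention in two-photon imaging, where focused femtosecond pulses make signal nonlinear and bleaching may follow a different law. There, assuming a cube can greatly overstate the fading of fixed DAPI. This microscope uses a 365 nm LED, which excites DAPI by one-photon absorption, far below saturation at ordinary widefield intensities. Signal and bleaching both follow intensity multiplied by time to a good approximation, so the usual exposure rule applies.

1. Set the LED to deliver three times the standard output. Use the instrument's output table or a power meter, because the percentage on the controller may not be exactly proportional to the light delivered.
2. Divide the exposure by the same factor, from 300 ms to 100 ms. The dye fades about three times as fast for a third as long, leaving the dose unchanged.
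3. Let the camera trigger the LED. Light that falls on the specimen during readout or stage movement bleaches it without contributing to the picture.
4. Focus at the low setting or on a neighbouring field. A few seconds of bright live preview deliver much more light than the exposure itself.
5. Keep gain and binning unchanged, and look at the first picture's histogram. Background-subtracted nuclear intensities should be close to their usual values, with no clipped pixels. A clear mismatch most likely means that the output or exposure was entered incorrectly.
6. Run the batch with one setting throughout and record it, so that the same counting threshold can be used on every coverslip.

There is no need to fit bleaching exponents for this routine adjustment.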